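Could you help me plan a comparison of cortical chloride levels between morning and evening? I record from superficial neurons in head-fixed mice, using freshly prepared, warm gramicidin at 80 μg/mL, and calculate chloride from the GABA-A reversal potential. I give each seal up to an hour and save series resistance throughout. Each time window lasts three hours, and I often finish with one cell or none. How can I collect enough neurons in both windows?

Cut that hour to 10 minutes. With your mixture, patches worth keeping should have opened by then, and experience suggests that the rest never will. Each failure currently takes 50 unnecessary minutes out of your window.

Count from the gigaseal, measure once series resistance stabilizes under 100 MΩ, and try another cell with a new pipette if it remains higher at the deadline. Apply this identically morning and evening. The limit has not been rigorously tested, so check your saved traces for late openers that actually gave usable data.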